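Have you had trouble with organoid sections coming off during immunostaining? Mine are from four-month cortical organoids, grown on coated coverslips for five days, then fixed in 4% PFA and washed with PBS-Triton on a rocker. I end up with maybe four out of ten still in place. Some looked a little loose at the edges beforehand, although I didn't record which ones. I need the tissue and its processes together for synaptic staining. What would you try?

This is a common problem, and my best bet is that weakly attached slices are being peeled off by rocking and liquid exchanges. Thick tissue catches a lot of flow and is often anchored by only a few processes at five days.

- Change the handling first. Stop rocking, use longer static washes (three or four of 15 to 20 minutes), pipette slowly down the wall, and always leave the tissue submerged.
- Fix gently by adding an equal volume of warm 8% PFA to the medium for 10 minutes, then exchanging for 4% for another 20 to 30 minutes. Keep Triton, at about 0.2 to 0.3%, for blocking and antibody steps, and wash in plain PBS.
- Improve attachment, since those loose edges suggest it is marginal. Use poly-L-ornithine or PEI followed by fresh laminin at 20 µg/mL, settle slices in minimal medium for a few hours, and allow 10 to 14 days if the experiment permits. If your slices float for days before plating, try plating 1 to 3 hours after cutting before you change the coating, as held slices can stick poorly to glass.

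Photograph each slice before fixation and compare static with rocked washes on a few spares. If only the loose-edged ones go, concentrate on attachment.

If losses continue, cover the fixed tissue and processes with a thin layer of 1% low-melting agarose and lengthen antibody incubations to about 48 hours. Mount with a spacer so the slice isn't crushed or sheared at the last step.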